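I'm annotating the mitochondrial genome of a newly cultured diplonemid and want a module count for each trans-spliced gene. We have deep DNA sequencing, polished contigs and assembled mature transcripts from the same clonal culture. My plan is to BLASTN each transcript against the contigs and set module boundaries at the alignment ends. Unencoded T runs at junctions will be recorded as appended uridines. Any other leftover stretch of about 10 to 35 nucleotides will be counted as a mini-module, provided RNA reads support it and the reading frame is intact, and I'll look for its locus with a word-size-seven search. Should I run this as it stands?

What could leave 10 to 35 nucleotides unaligned? Sequencing error and strain differences seem unlikely with deep, polished data from one clone. Appended uridines are already handled. Very small modules are plausible in diplonemids. But these mitochondria can also carry dense clusters of C to U and A to I substitutions. In cDNA, those read as C to T and A to G.

Would BLASTN align through such a cluster? Take a module whose last 25 bases contain twelve edits. With two points per match and minus three per mismatch, that stretch scores minus ten. The alignment stops early. I am left with a piece of exactly the size you would call a mini-module, though it belongs to its neighbor.

Would your filters catch this? No. Edited sequence is real RNA, so reads support it. It is also mature coding sequence, so the frame is intact.

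Would the short word search settle it? Edits every two or three bases leave few intact seeds of seven, so the true locus may be missed. Meanwhile, a given ten-base sequence occurs by chance about once per million positions. A few hundred kilobases, searched on both strands, offers nearly that many. Allow a mismatch and I expect several false loci.

I am fairly sure the rule would inflate counts wherever dense editing meets a module end. I don't know how often that happens in your species.

So I would change the rule before running it. First, extend each neighboring module into its genomic flanks, allowing genomic C to pair with transcript T and genomic A with transcript G. If the leftover fits contiguously, treat it as a probable edited part of that module. Second, count a remaining piece as a mini-module only when it has a convincing separate locus in a cassette-like context. Leave the others unresolved, and give those genes a range.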